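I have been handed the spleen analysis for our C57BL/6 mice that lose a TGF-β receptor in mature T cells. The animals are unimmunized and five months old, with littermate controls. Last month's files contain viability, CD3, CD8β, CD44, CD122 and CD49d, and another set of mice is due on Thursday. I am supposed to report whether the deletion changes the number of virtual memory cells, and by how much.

My default would be to compare CD44hi CD122hi CD49dlo counts, but that adds Ly49+ regulatory cells to the cells I want. Littermates will not cancel the error. TGF-β supports the regulatory population while restraining virtual memory cells, so deleting its receptor could lower one and raise the other. A flat total could hide a real expansion.

I therefore need a free channel for the Ly49 antibody 14B11 on Thursday. I will draw the usual gate and split it, with naive CD8 cells and NK cells guiding the cutoff. Each mouse gets its own Ly49+ fraction, f. Its virtual memory count is then the gated cells per spleen × (1 − f), and I will tabulate the remainder separately.

Can I rescue last month's files with Thursday's average f? No, because that fraction varies between animals. Those files describe only the mixture.

Since other groups report mixed findings, I should test whether this holds in our colony. I will look for Helios enrichment in the Ly49+ cells and compare CD122 brightness between genotypes.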